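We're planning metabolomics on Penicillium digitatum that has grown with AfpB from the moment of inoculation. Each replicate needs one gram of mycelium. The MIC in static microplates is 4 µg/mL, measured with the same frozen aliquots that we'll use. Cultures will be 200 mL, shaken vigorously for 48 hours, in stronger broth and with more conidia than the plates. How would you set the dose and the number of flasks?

Most people would first ask whether the protein batch is active, but your MIC comes from those very aliquots.

I am more concerned that the number was obtained in one kind of culture and will be applied in quite another. When several growth conditions change at once, the dose needed to inhibit can change too, and intuition is a poor guide to the direction.

Here you might expect extra nutrients and spores to protect the fungus. In fact, AfpB present from the start is far more potent in strongly shaken flasks, for reasons that remain unknown. Around MIC/60 can abolish growth, and around MIC/130 can cost you 95% of the biomass. The customary tenth or fortieth would probably yield nothing, however many flasks you pooled.

So find the dose in the flasks themselves, expecting it to lie well below MIC/100. Keep volume, shaking, broth, inoculum and harvest time exactly as planned, and run twofold dilutions from 250 ng/mL to about 4 ng/mL, with an untreated control. No dose for moderate inhibition is established, so extend the series until it brackets partial growth. Weigh the harvests and pick a dose that inhibits reproducibly but leaves enough to work with.

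Only then count flasks, dividing one gram by the treated yield and rounding up. At 0.08 g each, you would need thirteen per replicate. In the main run, check that the treated-to-control weight ratio matches the pilot.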